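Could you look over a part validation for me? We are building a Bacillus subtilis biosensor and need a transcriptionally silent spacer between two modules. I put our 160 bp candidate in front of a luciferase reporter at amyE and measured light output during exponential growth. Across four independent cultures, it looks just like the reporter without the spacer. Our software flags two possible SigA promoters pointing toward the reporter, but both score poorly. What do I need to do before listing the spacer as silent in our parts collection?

Compare it with a copy of itself in which both possible promoters are dead. Until then, list it as "indistinguishable from the empty reporter, with weak activity unresolved."

Your empty reporter may glow because of transcription arriving from upstream or starting at the cloning junction. A spacer can reduce either source, and can also change how well the RNA survives or is translated. Its own weak promoter could then replace the lost light, giving the match you see however many cultures you grow. How often this happens is not well established, so measure it for your part.

1. Search both strands for −10 elements. Map start sites by primer extension or sequencing if possible, since the software may miss the real one.
2. SigA is the housekeeping counterpart of sigma-70, so change the conserved −11 adenine to thymine, or the −7 thymine to adenine, in each candidate. Other sigma factors would need other substitutions. Keep all 160 bp and both junctions, spare any regulator sites, and note whether a divergent promoter shares the element.
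3. Build both single mutants and the double. The double supplies your baseline, because removing one promoter may relieve interference with the other.
4. Integrate them at amyE in the same parent. Read them alongside the original spacer and empty reporter in the same medium.
5. Subtract the double mutant's mean from the original spacer's mean. For independent cultures, the standard error is √(SE_original² + SE_double²).
6. Check by in vitro transcription for a product of the predicted length that the mutations abolish. Very weak promoters may give little product.

If the mutations consistently dim the signal, the spacer is active, even though it never outshone the empty reporter. If they do not, record that no activity was detected from those two elements under your growth conditions. A promoter elsewhere in the spacer remains possible.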